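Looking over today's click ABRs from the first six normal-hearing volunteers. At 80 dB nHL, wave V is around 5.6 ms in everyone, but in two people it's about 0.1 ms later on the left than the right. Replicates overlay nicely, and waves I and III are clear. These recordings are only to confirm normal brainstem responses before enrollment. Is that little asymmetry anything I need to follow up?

No, a 0.1 ms difference in wave V is within normal variation between ears, and concern usually starts at about 0.3 to 0.4 ms. With clear waves I and III, good replication and wave V around 5.6 ms at 80 dB nHL, these are the responses you'd hope for. Log the latencies for each ear and go ahead with enrollment.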